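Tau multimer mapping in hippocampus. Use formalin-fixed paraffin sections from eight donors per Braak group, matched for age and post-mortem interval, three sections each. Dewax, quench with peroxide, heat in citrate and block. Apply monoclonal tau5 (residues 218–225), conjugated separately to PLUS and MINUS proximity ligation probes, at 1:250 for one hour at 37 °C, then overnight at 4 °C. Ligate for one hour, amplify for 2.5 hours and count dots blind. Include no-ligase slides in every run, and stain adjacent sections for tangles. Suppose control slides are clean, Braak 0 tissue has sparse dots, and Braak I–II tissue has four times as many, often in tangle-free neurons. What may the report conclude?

I first wonder whether monomers could make these dots. Tau5 recognises one epitope per molecule, so a single monomer cannot hold both probes. Chance neighbours are more plausible. At roughly 1–2 µM tau, a sphere of 30–40 nm radius holds about 0.1–0.3 other molecules. However, both need surviving epitopes, opposite probes and successful ligation, and no-ligase slides cannot tell me how often that happens.

Braak 0 tissue is the useful comparison. It contains abundant normal tau, crowded along axonal microtubules, yet gives sparse dots, so chance pairs are detected inefficiently. Because pairing scales roughly with concentration squared, a fourfold rise would require about twice as much accessible tau. I would not expect that across the hippocampus at Braak I–II. Redistribution into some cell bodies could contribute, but axonal crowding already yields little signal, so self-association seems likelier.

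Could the readout saturate? Roughly micrometre-sized dots merge in tangles, but that would shrink the difference and should matter little for separated dots.

I would report about fourfold more tau–tau proximity signal at Braak I–II, often in tangle-free neurons, supporting multimerisation before tangles are detectable. The counts do not establish multimer size, toxicity or whether those neurons would later form tangles.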